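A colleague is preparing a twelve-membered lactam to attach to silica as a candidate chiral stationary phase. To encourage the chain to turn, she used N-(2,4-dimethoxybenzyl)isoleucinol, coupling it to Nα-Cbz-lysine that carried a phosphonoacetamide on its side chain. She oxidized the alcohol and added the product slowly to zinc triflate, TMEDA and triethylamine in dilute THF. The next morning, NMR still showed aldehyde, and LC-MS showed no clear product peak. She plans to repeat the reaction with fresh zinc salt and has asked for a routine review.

The precursor is a likelier culprit than the zinc salt. Her dimethoxybenzyl (Dmb) group is on the nitrogen attached to the aldehyde's α-carbon. Whatever turn it encourages, it probably also shields the carbonyl from the phosphonate anion, which fits the surviving aldehyde. Fresh reagents would not relieve that crowding, and simply omitting Dmb usually gives only poor to moderate closure.

She should move Dmb to the lysine ε-nitrogen. This means returning to Nα-Cbz-lysine and stirring it with 1.3 equivalents of 2,4-dimethoxybenzaldehyde, acetic acid and sodium cyanoborohydride in methanol at 40 °C overnight. The resulting secondary amine is acylated with 2 equivalents of diethylphosphonoacetyl imidazolide and Na₂CO₃ in aqueous dioxane, then coupled to plain isoleucinol with PyAOP and DIPEA. Her oxidation and closure can stay the same, at about 5 mM.

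Direct evidence on the two positions is limited, and the steric account is an inference. She can check it by running the new precursor beside her remaining material, watching for loss of aldehyde, the monomer mass and vinyl signals coupled at about 15 Hz.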